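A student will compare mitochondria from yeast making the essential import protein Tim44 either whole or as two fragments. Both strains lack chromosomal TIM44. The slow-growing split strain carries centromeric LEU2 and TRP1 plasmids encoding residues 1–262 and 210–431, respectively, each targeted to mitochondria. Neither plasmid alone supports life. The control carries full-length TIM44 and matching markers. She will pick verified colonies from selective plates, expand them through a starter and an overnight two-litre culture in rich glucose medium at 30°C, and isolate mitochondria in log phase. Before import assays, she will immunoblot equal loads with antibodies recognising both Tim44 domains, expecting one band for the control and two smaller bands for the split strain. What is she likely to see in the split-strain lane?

The blot will show the sizes of Tim44 species across the whole population at harvest. I need to know whether that population still matches the colony she verified.

Rich medium removes marker selection, so I first consider plasmid loss. Neither plasmid alone supports life, so cells losing one stop contributing, and both fragments should be retained. One fragment could be unstable and faint, but viability requires some of each, and the antibodies cover both domains. Uncleaved precursors would shift the bands only slightly.

That argument assumes the two genes stay separate, though. Residues 1–262 and 210–431 share 53 residues, which means about 160 base pairs of identical sequence unless one copy was recoded, and no recoding is mentioned. That is ample for homologous recombination in yeast. An exchange there joins the promoter, targeting sequence and front of the first construct to the back of the second, rebuilding intact TIM44. Deleting the chromosomal copy does nothing to prevent this. A recombinant could also keep both markers, so growth on selective plates doesn't exclude it, and in rich medium it is free to shed whatever it no longer needs.

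Would such a rare event become visible? Two litres in log phase hold a few times 10^10 cells, about 35 doublings from the colony's founder. Even at an illustrative rate of one event per million divisions, recombinants would appear around the colony or starter stage. The split strain is slow, and a recombinant should grow like the control. If it divides twice as fast, the remaining 15 or so doublings enrich it about 30,000-fold, bringing it to several percent. A tenfold higher rate or an earlier event could make it dominant, whereas a small growth advantage would leave it scarce. I don't know either number, so I can't fix the proportion, but the procedure favours its rise.

Those mitochondria would import more like the control's and hide the defect she wants to measure.

I therefore expect a full-length Tim44 band in the split-strain lane, level with the control and possibly dominant, with the two fragments weakened to the extent that recombinants have taken over. I would recode the overlap in one plasmid with synonymous changes before growing cells for import assays.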